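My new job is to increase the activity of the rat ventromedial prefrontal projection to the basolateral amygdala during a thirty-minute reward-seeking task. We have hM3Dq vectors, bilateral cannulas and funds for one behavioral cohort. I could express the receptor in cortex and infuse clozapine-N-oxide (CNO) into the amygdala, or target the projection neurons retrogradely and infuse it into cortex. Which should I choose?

On paper these are two routes to the same switch, but they engage it at opposite ends of the cell. A signal that brings a soma closer to threshold carries no guarantee about what a synapse will release. Gq-coupled receptors, in particular, can either help or hinder release.

The first route depends entirely on what happens at the terminals. If they respond by releasing less, I could spend our only cohort partly inhibiting the projection and then write it up as activation.

That is a real possibility here. In slices, CNO acting on hM3Dq at these terminals can take roughly a third off the evoked current. This rests on little data, has no known mechanism, and isn't seen consistently across labs. It doesn't apply to exciting cell bodies.

So I favor the retrograde route. I'll confirm that CNO raises firing in the targeted neurons, and acknowledge that their collaterals may drive other regions. The cohort will cross receptor expression with drug treatment, and I'll track locomotion.

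If collaterals prove unacceptable and we return to amygdala infusion, I must first find out which way our synapses respond. That means co-expressing channelrhodopsin for six weeks, then comparing light-evoked amygdala currents before and during 10 μM CNO, in slices without prefrontal somata and alongside channelrhodopsin-only controls. Only a receptor-dependent increase would justify that route.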